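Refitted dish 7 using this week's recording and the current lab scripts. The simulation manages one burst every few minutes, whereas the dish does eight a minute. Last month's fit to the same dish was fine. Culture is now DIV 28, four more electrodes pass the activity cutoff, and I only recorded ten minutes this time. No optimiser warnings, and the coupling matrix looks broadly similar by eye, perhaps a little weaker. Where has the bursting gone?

My best bet is that the bursting went with that slightly weaker coupling. Bursts ignite when a fluctuation crosses a threshold, so a small loss of recurrent gain can make them far rarer without upsetting the optimiser. The dish still bursts, so I'd suspect the pipeline before its age.

These are the causes I'd consider, likeliest first:

- The shorter recording may be getting more shrinkage. A fixed penalty against a summed likelihood weighs more heavily when there is less data. Scale the penalty to duration, or try a half, a quarter and a tenth of its value. Your roughly 80 bursts should be enough for a usable fit.
- The lab scripts may have changed. Compare versions for penalty, bin width, history length, nonlinearity and count distribution, and restore the old settings. In a saturating model, refitting under Poisson instead of negative binomial can make bursts sparse, apparently because the new couplings no longer sustain high activity. Check the likelihood in particular, since switching only the sampler tends to give frequent, longer bursts.
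- The four extra electrodes may dilute the drive, particularly if inputs are normalised by channel count. Refit on the old channel set.
- The culture may now start bursts more abruptly, or recover differently. Try finer bins and refit any fixed adaptation time constants.

To separate these, first run last month's saved parameters through today's simulator, which needs no fitting. If that bursts as before, with similar durations, refit last month's full recording with the current scripts, then just ten minutes of it. The first step to fail points to the simulator, the fitting code or the duration, respectively. If all pass, test the electrodes, leaving maturation as the remaining explanation.

Meanwhile, multiply the new excitatory couplings by 1.05, 1.1 and 1.2, and simulate twenty minutes with a few seeds each. If one restores eight bursts a minute with realistic durations and sizes, it is a usable fallback, provided you report it as tuned. That rescue won't identify the cause, because several of these problems can weaken the coupling. Saving the script commit with each fit will make the next comparison quicker.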